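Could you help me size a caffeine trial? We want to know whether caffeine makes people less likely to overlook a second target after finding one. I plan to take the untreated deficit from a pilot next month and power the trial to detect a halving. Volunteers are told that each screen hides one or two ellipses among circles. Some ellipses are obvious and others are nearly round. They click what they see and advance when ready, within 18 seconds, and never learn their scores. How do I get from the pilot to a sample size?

Change the briefing before piloting, or you may power the trial to halve a deficit that your wording largely created. Volunteers promised an ellipse persist until their first find, then feel free to leave. That lifts single-target accuracy while barely changing how often both are found. The deficit could come out severalfold larger, although evidence on the size is limited.

1. In both pilot and trial, say "A screen may hold zero, one or two ellipses." Allow advancing without a click, and include some empty screens.
2. Make two single-target copies of each dual-target screen by replacing either ellipse with a circle. Separate them across blocks.
3. For each volunteer, calculate P(obvious found alone) × P(subtle found alone) − P(both found).
4. Compare total search times for single-target misses and hits, counting timeouts as 18 seconds. If misses crowd the deadline, revise and pilot again.
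5. Base the power calculation on this deficit and its variability.

Report the wording and both accuracy components, since caffeine could move the baseline without changing second-target detection.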